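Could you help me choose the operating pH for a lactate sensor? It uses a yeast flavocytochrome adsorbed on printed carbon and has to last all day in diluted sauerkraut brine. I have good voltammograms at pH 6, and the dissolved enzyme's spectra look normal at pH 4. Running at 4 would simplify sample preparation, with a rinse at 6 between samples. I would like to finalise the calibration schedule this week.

First establish whether the electrode survives pH 4. An enzyme that stays folded in solution can be permanently inactivated on a surface, probably by changing shape there, so rinsing may restore nothing.

Approach 4 in small steps, using a new electrode for each. Measure baseline-subtracted peak area at 6 before and after exposure, and compare the after/before ratio with electrodes handled identically at 6 throughout. Calibrate only where the signal persists and the ratios agree after a working day's exposure. Some proteins cope well, but retest whenever you change the carbon ink.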